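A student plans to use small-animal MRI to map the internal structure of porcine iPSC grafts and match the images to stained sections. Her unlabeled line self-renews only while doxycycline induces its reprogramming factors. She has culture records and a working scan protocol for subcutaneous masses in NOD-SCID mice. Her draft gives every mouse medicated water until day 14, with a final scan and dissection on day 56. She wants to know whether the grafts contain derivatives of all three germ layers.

Images and sections of these grafts record whatever tissue grew during induction and then survived withdrawal. What is present on the last day therefore reflects the dosing schedule as well as the cells' ability to differentiate.

**Question 1. Why might her final scan be misleading?**

Engraftment does not necessarily free the cells from their need for the transgenes. On day 14 the grafts may be barely detectable, and even a large one can lose about half its diameter in a week without doxycycline. Since volume scales with diameter cubed, that leaves about one eighth of the tissue. Finding little after six weeks of withdrawal would say little about the line's potential.

**Question 2. What schedule should she use?**

She should keep the cultures on doxycycline, typically 2 µg/mL, until collection, then inject 1.5 million cells subcutaneously, with no matrix required. Each group needs at least six mice, since about half may remain tumor-free. Treated mice receive 2 mg/mL doxycycline in their water from injection, and untreated controls are followed equally long.

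Most importantly, induction continues until each tumor approaches 10 mm, within humane limits, which may take around seven weeks. She then supplies plain water and measures daily, using calipers throughout if daily MRI is impractical. The final scan and harvest come seven days later, or earlier if the diameter halves or declines to 5 mm. She should not wait for regrowth.

**Question 3. How should she interpret the tissue?**

She should pair histology with βIII-tubulin, smooth muscle actin and SOX17 staining, each overlapping a pig-specific marker. All three can be detectable after a week. Finding them shows three-lineage differentiation following transgene-supported growth, without proving complete reprogramming. The timings are provisional and may differ among lines. For more mature structures, she should track longer withdrawal in additional mice and set the endpoint from their shrinkage.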